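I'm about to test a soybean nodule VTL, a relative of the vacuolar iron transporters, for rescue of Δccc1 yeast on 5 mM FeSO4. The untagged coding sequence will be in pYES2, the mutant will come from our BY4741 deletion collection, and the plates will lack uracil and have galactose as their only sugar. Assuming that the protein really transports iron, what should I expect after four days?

The usual worry is glucose repressing the promoter, but your plates contain none.

What complicates the forecast is the step from "the protein works" to "this particular strain grows". Growth under stress reflects the whole genotype, so two strains with the same deletion can respond differently to the same added gene.

In your case, the spots could be somewhat stronger than the empty-vector mutant's, or indistinguishable from them even with a functional protein. Certain legume VTLs give partial rescue in the W303-derived strain DY150 and none in BY4741. Nobody knows why, and too few have been examined to say whether yours will follow them. A blank row could therefore persuade you, wrongly, that it doesn't move iron.

Because background can decide this assay, I would ask for DY150 Δccc1 and its parent and begin there. Spot fivefold dilutions with and without iron, including empty-vector wild type, empty-vector mutant and the mutant expressing Arabidopsis VIT1. Look for improvement over the empty-vector mutant, which may stop well short of wild-type growth. Should you try BY4741 first and see nothing, record that as inconclusive and repeat in DY150 before altering the construct.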